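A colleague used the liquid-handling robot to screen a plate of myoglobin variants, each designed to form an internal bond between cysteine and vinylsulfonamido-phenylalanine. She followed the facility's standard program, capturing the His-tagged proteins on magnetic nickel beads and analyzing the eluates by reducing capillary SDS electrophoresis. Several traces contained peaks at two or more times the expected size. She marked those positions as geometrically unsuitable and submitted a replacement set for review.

The replacements are premature. With this electrophile, a His tag and nickel purification can produce linked chains even when the position is suitable. Her automated workflow includes both, so the large peaks cannot be assigned to poor geometry.

She should insert a TAA stop ahead of each C-terminal tag and express the same designs again. Cutting tags off the existing samples would not separate chains that are already bonded. The robot can instead load lysates onto cation exchange plates in low-salt phosphate at pH 6.0 and elute with increasing NaCl. After checking for truncation, she should give the proteins a night near pH 8.5, return them to pH 7.0, and repeat the electrophoresis.

A design that becomes mostly monomeric stays in contention, even if some dimer persists. Since this staple forms without changing mass, she should also add iodoacetamide and look for the 57 Da gain that marks unreacted cysteine.

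Whether tag, resin or buffer is responsible remains unsettled. Running her original eluates alongside will show whether the route matters in this format.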